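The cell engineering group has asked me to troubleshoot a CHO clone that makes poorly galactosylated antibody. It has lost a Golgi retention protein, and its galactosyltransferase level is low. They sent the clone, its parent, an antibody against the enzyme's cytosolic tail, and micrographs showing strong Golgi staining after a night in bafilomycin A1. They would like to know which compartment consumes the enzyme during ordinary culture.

Ordinary culture is exactly what these micrographs can't tell me about. A night of proton pump inhibition also disturbs Golgi acidity and may hold back enzyme that would otherwise travel to lysosomes. That explanation rests on localization, and I shouldn't assume it holds in hamster cells.

My effort should go into examining lysosomes with bafilomycin left out. I'll split both parent and clone into untreated flasks and flasks receiving E64d, leupeptin and pepstatin A for the last day. All will get a day of dextran-coated magnetite and a day of chase. After breaking the cells without detergent and removing nuclei, I can collect lysosomes magnetically and check for Golgi and ER carryover.

The tail antibody may pick up digestion stubs on a blot even when staining shows nothing, so I'll retain small proteins, expose generously and normalize to a lysosomal membrane marker. More enzyme plus fragments in the clone would support delivery. A weak band could just mean efficient digestion, which makes the inhibitor flasks essential. If those show nothing either, I'll report the destination as unresolved.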